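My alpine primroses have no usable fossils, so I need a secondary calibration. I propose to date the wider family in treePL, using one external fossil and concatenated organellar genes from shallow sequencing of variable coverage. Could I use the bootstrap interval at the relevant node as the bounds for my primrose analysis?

Those bounds could be much too tight. In at least one plant family calibrated like yours, reanalysis moves the crown by 15–20 million years, well past its interval, while the backbone holds. See whether your node moves too.

Date each genome with samples required to have about 15%, 50% and 80% of genes. Then compare ordinary and codon-aware alignments on a fixed topology with identical settings. In separate runs, vary smoothing and the fossil's bounds. Carry the full spread, intervals included, into your primrose calibration.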